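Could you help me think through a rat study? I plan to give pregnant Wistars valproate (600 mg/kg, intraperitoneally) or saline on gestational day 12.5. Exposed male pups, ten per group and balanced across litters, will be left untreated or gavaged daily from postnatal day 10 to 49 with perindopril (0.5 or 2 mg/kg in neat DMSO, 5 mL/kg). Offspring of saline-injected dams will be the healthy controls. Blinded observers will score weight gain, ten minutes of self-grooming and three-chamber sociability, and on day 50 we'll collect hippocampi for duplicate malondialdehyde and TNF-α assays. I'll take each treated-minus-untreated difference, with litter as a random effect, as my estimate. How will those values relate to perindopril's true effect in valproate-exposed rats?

I'll start with what a treated pup experiences. At ten days old it weighs roughly 20 g and is still suckling. It is lifted from the nest, intubated and given about 0.1 mL of neat DMSO, or 5.5 g/kg. That is roughly a third of the adult acute oral lethal dose. Within minutes, the solvent draws water into the stomach, releases heat as it mixes and irritates the lining. It then reaches the blood and brain. The pup returns to its dam uncomfortable, soon smelling of dimethyl sulfide, and may nurse less. This happens forty times, while its untreated counterpart stays undisturbed.

Could the solvent's effect be small beside perindopril's? I doubt it. DMSO scavenges radicals and dampens inflammatory signalling at doses below this, so it could lower malondialdehyde and TNF-α just as the drug is meant to. At grams per kilogram it can also injure the gut and developing brain, pushing the other way. With the last dose only a day before collection, I would be sampling an animal still responding to it.

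Repeated restraint and gavage add a second difference. Early handling and stress can shift grooming, social approach and weight gain by amounts comparable to a plausible drug benefit. Neither the litter term nor the healthy controls can remove these effects, since only perindopril recipients experience them.

My conclusion is that each difference will estimate perindopril plus DMSO plus gavage. The biochemical benefit could well be overstated, weight gain will probably suffer, and the behavioural bias could run either way. Comparing the two doses holds the vehicle constant, but gives only the effect of the extra 1.5 mg/kg. I would dissolve perindopril in water, since its usual salts are readily soluble, and compare against valproate-exposed littermates gavaged identically with water, giving healthy controls the same handling.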